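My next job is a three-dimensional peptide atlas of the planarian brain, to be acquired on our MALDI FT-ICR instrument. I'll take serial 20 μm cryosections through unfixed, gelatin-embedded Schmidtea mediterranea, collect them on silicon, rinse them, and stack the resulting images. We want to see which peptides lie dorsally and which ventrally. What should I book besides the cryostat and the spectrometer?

I need microscopy's supercritical dryer. Whatever analyzer comes afterward, these rinsed sections crack with nitrogen or desiccator drying. Supercritical CO₂ keeps cracking down, though I have only visual evidence and no figure to count on.

I'll load them under 10 ml of pure isopropanol, add bone-dry liquid CO₂ slowly for 90 s and normally for 30 s, and purge for 4 min. Next come 4 min above 1200 psi and 31 °C, a slow bleed to 550 psi, and venting before matrix. I'll book it for the whole series.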